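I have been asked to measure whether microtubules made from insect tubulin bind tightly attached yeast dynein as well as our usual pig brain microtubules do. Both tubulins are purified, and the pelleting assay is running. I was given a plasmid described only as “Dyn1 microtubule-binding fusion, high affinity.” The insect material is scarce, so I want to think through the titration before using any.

The affinity measured for this domain depends on how its two stalk helices line up. Just four residues can switch that register, so I need the plasmid sequenced before I trust its description. If it encodes 3015–3309 on seryl-tRNA synthetase, I would be comparing the tubulins against the weak 89:82 state. The curves could look perfectly good while answering the wrong question.

My preferred reagent is the globular domain alone, Dyn1 3097–3220, joined without flexible linkers to the synthetase's own coiled coil. It should bind around ninefold more tightly, although that estimate has little evidence behind it. I could also keep the stalk by making 3019–3309, the 85:82 register, with K3077C and A3250C. That version needs its disulfide formed and its buffers free of DTT to bind fully strongly.

I will qualify the graft on pig microtubules first, alongside 3015–3309. Keeping polymerized tubulin T in excess, I will fit fraction bound = Bmax × T/(Kd + T) and look for a Kd around 1 µM. Only then will I spend the insect tubulin, using the same protein batch.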